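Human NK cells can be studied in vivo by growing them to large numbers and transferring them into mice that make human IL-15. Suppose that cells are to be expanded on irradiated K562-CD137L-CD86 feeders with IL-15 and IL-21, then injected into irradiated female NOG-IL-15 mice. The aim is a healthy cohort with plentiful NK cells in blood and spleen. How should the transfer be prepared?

Because NK cells depend on cytokines, feeding them until harvest seems sensible. However, cells taken directly from stimulating culture cause transient weight loss 24–48 hours after injection. Irradiation deepens the loss, and with some donors it is drastic.

The remedy is to wash the cells and culture them without any cytokines, including IL-15, for the final 2–4 days. Begin with two days for every donor. Do both steps, since the share of the benefit due to washing is unsettled. Cells treated this way spare the mice the weight loss, reach equal or higher numbers in blood and spleen, and retain antibody-dependent antitumour activity.

Irradiate four days before transfer, for which 0.9 Gy works, and inject ten million viable cells intravenously.

Results vary among laboratories, so confirm the effect locally. Split a culture two days before harvest, wash both halves and restore cytokines to one. Give equal viable doses, then follow weight and blood engraftment beside irradiation-only controls. Unless resting fails this test, make it your standard preparation.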